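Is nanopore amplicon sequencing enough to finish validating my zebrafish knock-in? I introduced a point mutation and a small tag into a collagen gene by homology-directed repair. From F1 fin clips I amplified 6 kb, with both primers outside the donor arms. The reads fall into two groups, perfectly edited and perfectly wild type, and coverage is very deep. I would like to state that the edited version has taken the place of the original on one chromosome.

**Best answer:** Not yet. Your reads describe 6 kb molecules without telling you which chromosome supplied them. Suppose repair duplicated a much longer stretch in tandem and edited one repeat. You would get the same two groups, with wild-type reads coming from both chromosomes. More coverage will not help, and long PCR can skew read proportions.

The cleanest check is to cross a carrier to a fish with a deletion covering the assayed region. Pick embryos positive for both the tag and the deletion junction, and repeat your PCR on them individually. True replacement gives no wild-type reads above background.

Without a deletion line, use digital PCR on genomic DNA, targeting shared sequence beside the edit. Work out 2 × (target/reference in the carrier) ÷ (target/reference in a wild-type sibling). Two supports your statement. Three means an extra copy, which you should map by whole-genome sequencing.

I can't give you reliable odds of this happening, but either check will answer it for your fish.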